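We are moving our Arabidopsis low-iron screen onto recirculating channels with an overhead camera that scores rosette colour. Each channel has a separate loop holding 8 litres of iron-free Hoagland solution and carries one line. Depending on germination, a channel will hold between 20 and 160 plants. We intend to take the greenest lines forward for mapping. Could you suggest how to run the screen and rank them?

Thin every channel to the same plant number before withdrawing iron. As planned, your plants get anywhere from 400 ml down to 50 ml each, so ranking by colour could simply select good germinators.

Roots short of iron turn on transporters that also bring in manganese and zinc, which seem to deepen chlorosis. All plants on a loop share those metals, and each one's supply is concentration × loop volume ÷ plant number. Your fullest channel offers an eighth of the supply in your emptiest and should stay greener.

Aim for 20 plants per loop. Eighty gives 100 ml each and should still produce clear symptoms. Spreading plants farther along the channel does not increase their share. Keep manganese, zinc and sulphate at normal strength, renew all loops together, and run iron-fed loops with matching numbers.

The size of the effect in flowing systems is uncertain, so first try one line at several densities, checking camera scores against chlorophyll extracted from young leaves. Measure leaf iron, manganese and zinc before calling any green line iron-efficient.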